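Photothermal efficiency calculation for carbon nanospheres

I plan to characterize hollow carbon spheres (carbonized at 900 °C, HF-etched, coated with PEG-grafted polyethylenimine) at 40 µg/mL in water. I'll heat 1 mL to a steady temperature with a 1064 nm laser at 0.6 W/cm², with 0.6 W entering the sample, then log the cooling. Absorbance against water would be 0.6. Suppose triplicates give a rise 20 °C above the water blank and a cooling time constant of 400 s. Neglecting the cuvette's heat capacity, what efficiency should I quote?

Let's put heat out beside light in. Our 1 mL of water has a heat capacity of 4.18 J/K, so a 400 s time constant gives a loss coefficient of 0.01045 W/K. Holding it 20 °C above the blank takes 0.209 W. An absorbance of 0.6 removes about 75% of the 0.6 W beam, or 0.449 W, and the ratio is 0.465.

Could the particles change while we measure? Reaching steady state takes roughly half an hour, which is a long exposure. But taking a sphere roughly 200 nm across, it intercepts only about 0.2 nW and sheds that heat so quickly that it sits less than a thousandth of a degree above the surrounding water. The suspension reaches roughly 50 °C, whereas the carbon has already survived 900 °C, and it has no dye to bleach or metal shape to melt. The PEG and charged polyethylenimine should keep it dispersed in water. We would need to lose around a fifth of the absorbance to shift the absorbed power by a tenth, and that is unlikely under these conditions.

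Water itself absorbs roughly 12% per centimetre at 1064 nm, so we should also consider the blank. Over a 1 cm path it collects roughly 0.07 W, while the water in our sample, shaded by particles, collects roughly 0.04 W. Subtracting the whole blank therefore removes slightly too much heat. Accounting fully for the shared light would raise the estimate by roughly ten percentage points, so the conventional calculation is conservative here, although it remains the usual basis for comparison.

We should quote about 47% at 1064 nm, stating that it comes from the standard cooling-curve method, with the water blank subtracted and the cuvette's heat capacity neglected.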